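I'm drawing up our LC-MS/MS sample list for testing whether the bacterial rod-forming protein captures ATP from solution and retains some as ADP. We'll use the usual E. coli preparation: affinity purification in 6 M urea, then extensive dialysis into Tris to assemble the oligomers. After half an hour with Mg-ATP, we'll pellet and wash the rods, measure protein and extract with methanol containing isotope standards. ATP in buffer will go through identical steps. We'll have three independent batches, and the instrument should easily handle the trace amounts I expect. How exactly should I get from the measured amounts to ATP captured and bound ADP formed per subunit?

Can I just subtract the buffer control and divide by protein? Only if the rods start empty. That control covers spontaneous hydrolysis and carryover on the tube. It cannot reveal nucleotide that the protein brings with it.

Would any survive 6 M urea and dialysis? Most should be lost. But this protein spent hours in cytoplasm rich in nucleotides, and oligomers can keep some structure in urea. Reassembly could then bury what remains. At trace levels, I think inherited ADP is a real risk. It would look exactly like product, and it could recur in all three batches.

How would I tell them apart? I could subtract rods incubated without ATP. But rods may release old ADP while making new ADP, so subtraction gives only the net change. Labelled ATP resolves that. I would use ATP labelled in the adenosine, with a mass distinct from your internal standards. I would also split each batch to include a magnesium-only incubation, which shows the starting load.

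What else happens during the procedure? Washing removes weakly held nucleotide, so the result describes what is retained. The rods or a trace ATPase could also make ADP that binds afterwards. These amounts therefore cannot show where hydrolysis occurred.

How do I calculate it? Convert each signal to moles using its internal standard, scaled to the whole pellet. Subtract the matching buffer control from labelled ATP and from labelled ADP. Divide each by moles of subunit in that washed pellet, which is protein mass over monomer molar mass. Bound ADP formed per subunit is the corrected labelled ADP ratio. ATP captured per subunit is that ratio plus the corrected labelled ATP ratio. Calculate each batch separately, then give the mean and spread. Report unlabelled nucleotide separately as inherited, and exclude it from both figures.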